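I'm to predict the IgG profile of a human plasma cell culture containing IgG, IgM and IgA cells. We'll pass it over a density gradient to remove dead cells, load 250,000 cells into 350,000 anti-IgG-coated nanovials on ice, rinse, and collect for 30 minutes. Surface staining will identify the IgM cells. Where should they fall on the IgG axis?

Dead cells spilling antibody would be the usual concern, but the gradient deals with those. Still, I have live sources and eager binding sites in one liquid. Anything shed there can lodge elsewhere and suggest a source that doesn't exist. PET scans similarly show injected cells apparently reaching bone when only their escaped radioactive metal has, unless a drug mops it up.

Ice slows IgG release without stopping it, so I expect the IgM cells' nanovials to read above unused ones. I can't say how far, but we could mistake them for weak IgG secretors.

I'll mop up too, adding unconjugated anti-IgG to about 25 µg/mL before the cells meet the nanovials. Two cold rinses must remove it before warming, or it will compete with capture. I'll hold collection at 30 minutes to preserve the dynamic range. Beside an unblocked tube, the IgM cells should shift down while the bright population stays.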